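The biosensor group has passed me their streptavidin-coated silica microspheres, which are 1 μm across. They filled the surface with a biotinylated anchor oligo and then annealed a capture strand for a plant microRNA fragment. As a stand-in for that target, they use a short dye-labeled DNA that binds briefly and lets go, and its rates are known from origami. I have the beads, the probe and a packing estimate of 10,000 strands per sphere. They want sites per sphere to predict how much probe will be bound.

The packing figure looks cautious, but I need sites the probe can reach. Saturating streptavidin and hybridizing afterward can leave just hundreds, a thousandfold below nominal capacity. That evidence comes from one bead product, so I must measure these. A bulk assay would include unreachable strands.

The probe can serve as a DNA-PAINT imager. I will cover entire spheres with HILO illumination and astigmatism, taking 100 ms frames. I want about one visit per site, n = k_on × c × t. At 10⁶ M⁻¹ s⁻¹, 500 pM for half an hour gives 0.9. Overlapping spots would mean diluting.

After isolating each sphere's cloud with DBSCAN, I will join successive localizations within the mean lateral uncertainty into events. Then I will simulate spheres with various site numbers, using the probe's rates, and read each observed total off that curve. Events divided by n should roughly agree.

The answer should survive halving the movie and changing concentration, and noncomplementary spheres should be almost dark. I will hand over the distribution as origami-equivalent accessible sites, with the assumed on-rate for their prediction to reuse.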